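In a flask of sewage sludge, a polymer's dissolved carbon can largely disappear while the microbes use rather little oxygen. Fragments probably stick to sludge or glass, yet the standard test scores all the loss as biodegradation. A bulk figure exaggerates one contribution whenever others go unrecognised.

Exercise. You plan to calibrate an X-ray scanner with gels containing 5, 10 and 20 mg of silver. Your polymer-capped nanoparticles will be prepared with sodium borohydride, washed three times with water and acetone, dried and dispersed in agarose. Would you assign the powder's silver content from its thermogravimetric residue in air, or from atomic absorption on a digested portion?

Solution. Mass remaining, like carbon disappearing, can have several sources that the reading cannot distinguish. Silver matches the carbon really consumed, while sodium borate from the reductant matches the carbon removed by other means. Including the salt would label every gel with more silver than it holds, distorting the calibration.

Choose atomic absorption, which, like oxygen uptake, follows the quantity of interest more directly. Borate can come down with acetone despite repeated washing and does not burn off, so a steady residue merely caps the possible silver content. Digest a weighed portion in nitric acid and measure its silver fraction, w, against standards. Then weigh 5/w, 10/w and 20/w mg of powder for the gels.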